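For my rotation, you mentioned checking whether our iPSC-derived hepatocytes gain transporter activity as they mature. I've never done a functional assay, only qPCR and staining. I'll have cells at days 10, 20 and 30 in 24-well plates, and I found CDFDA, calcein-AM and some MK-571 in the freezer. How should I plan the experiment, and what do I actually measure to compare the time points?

I'd use CDFDA with and without MK-571, and compare how much export the inhibitor blocks at each age. Cellular esterases convert CDFDA to fluorescent CDF, which MRP2 pumps into bile canaliculi and MRP3 into the medium. Calcein-AM is less useful here because it mainly reports P-glycoprotein and MRP1. With either dye, brightness alone can't tell you whether transport has changed, since esterase activity may also rise as the cells mature.

At each time point, use three vehicle wells, three with 50 µM MK-571 and one without dye for background, keeping DMSO matched. Pilot this on spare cells to check for toxicity, then aim for three independent differentiations.

Wash with warm HBSS containing calcium and magnesium, which keeps canaliculi sealed. Pretreat with inhibitor or vehicle for 30 minutes, then add 5 µM CDFDA for 20 minutes at 37°C in the dark. Wash three times with cold HBSS and add 300 µL of warm HBSS, keeping the inhibitor present where appropriate. Promptly image five fields per well with FITC settings. At 30 minutes, collect the buffer and lyse the cells in an equal volume of HBSS with 0.5% Triton X-100. Read both at about 490/530 nm. Make up CDFDA just before use, as it hydrolyses in buffer.

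After subtracting background, calculate the percentage exported as the buffer signal divided by buffer plus lysate, times 100. Your main number is that percentage in vehicle minus the percentage with MK-571. Using a fraction of the dye already converted largely corrects for changes in cell number and esterase activity with age. Plot it for days 10, 20 and 30, treating each differentiation as one replicate.

Dye trapped in canaliculi counts as retained, so also measure the area of bright spots and tubes between cells, relative to cell-covered area, using identical imaging settings. Judge their brightness against the neighbouring cytoplasm, so that making more dye doesn't pass for more transport. These should fade with MK-571 and may be your clearest sign of maturation. Few or none at day 10 is expected.

MK-571 inhibits several MRPs, so call the result MRP activity, and use spare wells for MRP2 staining and qPCR of ABCC2, ABCC3 and ALB.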